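How far does experience with a reagent travel? Powdered copper, used to remove sulfur from sediment extracts, degrades several pesticides. Predicting the same losses for coarse, acid-activated, rinsed granules is much too pessimistic, at least in solvent, probably because granules offer less surface.

Likewise, a dose of the oxidant diamide that only pauses bacteria in liquid can stop all growth on agar. Liquid cultures probably exhaust it, whereas diffusion keeps replenishing it around lone cells. Both forecasts keep the chemical's name and overlook its changed circumstances.

**Worked case**

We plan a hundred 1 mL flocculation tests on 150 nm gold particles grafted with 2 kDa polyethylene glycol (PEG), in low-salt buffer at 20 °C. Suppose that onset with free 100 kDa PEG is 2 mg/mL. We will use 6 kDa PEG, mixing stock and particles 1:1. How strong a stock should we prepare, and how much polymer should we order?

The order depends on projecting from one form of a reagent to another, and projections of this sort stay too close to the familiar form. Long PEG is the counterpart of the powder or the liquid culture. Simple scaling implies that a 50 mg/mL stock is plenty, but if small coils enter the coating, it could be too weak for every test.

That is a suspicion for gold. It comes from sparse observations of PEG-grafted polystyrene, which needs 40–50 times more 2–8 kDa PEG by mass, about 80–100 mg/mL, and then sediments quickly. Even a 200 mg/mL stock would barely reach that after mixing. Budget for 50 mL at 300 mg/mL, which takes 15 g, plus some spare. Before making it all, pilot 0, 10, 40, 60, 80, 100, 125 and 150 mg/mL, judging settling against the blank because gold sinks unaided.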